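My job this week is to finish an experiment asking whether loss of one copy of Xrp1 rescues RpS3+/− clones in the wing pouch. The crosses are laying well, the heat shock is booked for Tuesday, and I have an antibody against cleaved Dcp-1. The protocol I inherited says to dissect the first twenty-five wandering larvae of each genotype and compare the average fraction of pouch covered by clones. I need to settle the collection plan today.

I need to sex those larvae first. Males have much lower Minute coverage, so extra females could fake a rescue. The gap persists, apparently weaker, in Xrp1 heterozygotes. It also survives switching to autosomal FLP and is missing from neutral clones, so induction is an unlikely explanation. I will compare females with control females heat-shocked alongside them. Separately, I will count Dcp-1-positive losers as a fraction of those within 8 µm of winners, a readout with no detectable sex difference. Since this rests on one laboratory's evidence, I will check some brothers too.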